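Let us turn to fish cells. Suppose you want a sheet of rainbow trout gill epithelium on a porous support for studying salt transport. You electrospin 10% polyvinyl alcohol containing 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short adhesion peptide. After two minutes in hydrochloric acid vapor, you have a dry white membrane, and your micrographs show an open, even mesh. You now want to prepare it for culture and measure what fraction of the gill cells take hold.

Most of you would reach for water to remove the acid. But the cure has only made the fibers insoluble. The peptide can still diffuse out, and after about a day in water you have lost essentially all its benefit. The mesh looks fine while the cells clump or drift off.

So remember the order: the first liquid is sodium hydroxide. Cure soon after spinning, hold the membrane dry under vacuum, and lower it straight into 1 M NaOH for 12 hours at room temperature. Wear goggles and gloves, because this is corrosive. The fibers and pores keep their dimensions, and the peptide now withstands washing. We do not know why, and neither covalent bonding nor retention for weeks has been demonstrated.

Only then do you wash, changing the medium until its pH stays the same as fresh medium. Mount the membrane, give it 12 hours of ultraviolet light, and soak it in medium for 6 hours at 37 °C. Cool it to your trout cells' growth temperature. After checking that an extract is not toxic, seed 30,000 to 100,000 cells in 500 µL per well of an eight-well plate.

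A few hours later, shake at 50 rpm for 10 minutes and divide attached cells by attached plus floating cells. Why shake? Because even bare PVA holds most cells loosely. Your comparison is a membrane without peptide that also went through alkali. Free peptide at 100 µg/mL should compete with attachment, scrambled peptide should not, and layers should appear within two days.

Do not take success with a new species or peptide for granted. Try several loadings. Also soak fluorescent-peptide membranes in water or base for a day, reading liquid and membrane against matched standards, with a dye-only alkali control. The base-treated pieces should release little during another day in water.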